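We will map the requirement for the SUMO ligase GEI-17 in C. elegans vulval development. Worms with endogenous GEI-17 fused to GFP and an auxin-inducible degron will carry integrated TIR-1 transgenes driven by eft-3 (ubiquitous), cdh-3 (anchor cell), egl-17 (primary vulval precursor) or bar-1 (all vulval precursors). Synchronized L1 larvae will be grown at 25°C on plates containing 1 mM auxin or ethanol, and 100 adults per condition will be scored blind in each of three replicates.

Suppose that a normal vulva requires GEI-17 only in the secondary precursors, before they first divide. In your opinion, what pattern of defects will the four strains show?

Let's draw P5.p, P6.p and P7.p under the anchor cell and ask which drivers put TIR-1 into the two outer, secondary cells before they divide in L3. Both eft-3 and bar-1 do, and auxin from L1 leaves ample time for degradation. At that stage, cdh-3 acts in the anchor cell and egl-17 mainly in P6.p.

We might worry that these promoters change with age, since egl-17 switches on in secondary descendants and cdh-3 also appears in vulval cells. But that happens after the first division, when our supposed requirement has passed. There is also weak, transient egl-17 expression in P5.p and P7.p before lateral signalling suppresses it. To matter, this would have to keep GEI-17 below its functional threshold through the critical period. Partial depletion seems likelier, giving occasional defects at most.

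So we expect auxin-dependent defects in the eft-3 and bar-1 strains, with abnormal secondary lineages producing malformed or protruding vulvae. Penetrance may differ between them with TIR-1 level. The cdh-3 and egl-17 strains should stay close to their ethanol controls, and the contrast between bar-1 and egl-17 is what points us to the secondary cells.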